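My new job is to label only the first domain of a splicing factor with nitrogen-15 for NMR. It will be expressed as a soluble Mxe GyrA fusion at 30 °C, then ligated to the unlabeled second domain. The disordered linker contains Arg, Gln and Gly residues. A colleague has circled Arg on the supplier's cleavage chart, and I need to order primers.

I'll end at Gly. Good cleavage only helps if the fusion survives until harvest, and Arg, Lys or Gln can lose nearly half to hydrolysis in warm cells. Gly tends to lose under a tenth, yet releases well with 200 mM MESNA at pH 7.4 for at least 12 hours at room temperature. Experience elsewhere is mixed, so I'll grow an unlabeled pilot, compare mass-corrected fusion and free intein bands on a thiol-free gel, and test release and ligation before buying isotope.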